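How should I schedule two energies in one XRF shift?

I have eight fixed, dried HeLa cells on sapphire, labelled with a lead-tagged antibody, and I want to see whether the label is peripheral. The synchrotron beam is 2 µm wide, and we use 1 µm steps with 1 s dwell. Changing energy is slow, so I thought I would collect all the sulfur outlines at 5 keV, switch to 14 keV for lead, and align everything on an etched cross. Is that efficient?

Batching is fine, but swap the batches. Finish all eight lead maps before any of those cells sees 5 keV.

At settings like yours, cells can shrink during the low-energy scan despite being fixed and dried. Peripheral antibody would then be mapped inside the earlier outline. The etched cross stays put while the cell deforms, so alignment will not rescue you. Dose is a plausible cause, being roughly tenfold higher at 5 keV than at 15 keV for equal fluence.

Tune focus and dwell on spare cells, and expose the real ones at 5 keV only long enough to get a clear edge. Save full spectra, fit them, and compare that edge with zinc from the 14 keV scan. If they disagree by more than about 2 µm, use the zinc outline.

Also, Pb Mα overlaps S Kα. Subtract a scaled Pb Lα map, calibrated on a sulfur-free standard, only where the maps align. Otherwise, outline with phosphorus.

Reports of shrinkage are qualitative and mixed, so check yours with photographs taken before and after.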